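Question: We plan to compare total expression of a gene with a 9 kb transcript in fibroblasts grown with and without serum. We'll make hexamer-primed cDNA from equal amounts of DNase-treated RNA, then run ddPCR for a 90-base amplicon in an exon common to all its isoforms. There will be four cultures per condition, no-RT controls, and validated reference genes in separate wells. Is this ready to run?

Best answer: A long molecule copied piecemeal and then scattered among droplets should give anyone pause, because the record of which parts belonged together is lost. In assays that require two regions in the same droplet, this can make intact RNA appear fragmented. Labs have mixed results with both one-step and two-step versions of those assays, and anyone running one should check it on RNA of known integrity.

That error needs at least two regions whose connection matters, however, and you are counting one short amplicon. A cDNA covering those 90 bases scores the same whether or not it reaches the rest of the transcript. Hexamers suit this job, so run it as planned and report normalised expression.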